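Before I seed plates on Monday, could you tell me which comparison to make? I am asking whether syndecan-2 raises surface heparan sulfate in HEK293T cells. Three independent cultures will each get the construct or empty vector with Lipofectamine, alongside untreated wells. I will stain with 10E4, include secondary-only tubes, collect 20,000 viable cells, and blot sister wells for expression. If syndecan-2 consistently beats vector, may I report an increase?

Yes. Beating vector becomes misleading when human cells are transfected with polyethylenimine, which lowers heparan sulfate staining and lets a protein that offsets the loss look like one that adds more. Your plasmids go in with Lipofectamine, so none of that polymer is present to internalize or cover the chains.

Run the experiment as written. Subtract secondary-only background from each median fluorescence, compare syndecan-2 with vector within each of the three cultures, and report a consistent rise as increased surface heparan sulfate staining.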